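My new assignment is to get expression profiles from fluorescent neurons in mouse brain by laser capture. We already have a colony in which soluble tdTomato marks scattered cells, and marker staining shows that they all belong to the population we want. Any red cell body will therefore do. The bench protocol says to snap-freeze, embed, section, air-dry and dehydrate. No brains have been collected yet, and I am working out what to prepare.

That protocol would lose tdTomato, apparently through freeze-damaged membranes. Since I only need somata, I will pilot better handling before replacing the mice. I will embed fresh without snap-freezing first, barely warm sections onto precooled slides, and keep them frozen until a fast run through 70%, 95% and 100% ethanol and xylene. Retention varies among labs, so I must see distinct cell bodies myself. If that fails, or dendrites become necessary, I will use a multipass fusion such as eNpHR3.0-YFP, which outlines cells even after air-drying and dehydration.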